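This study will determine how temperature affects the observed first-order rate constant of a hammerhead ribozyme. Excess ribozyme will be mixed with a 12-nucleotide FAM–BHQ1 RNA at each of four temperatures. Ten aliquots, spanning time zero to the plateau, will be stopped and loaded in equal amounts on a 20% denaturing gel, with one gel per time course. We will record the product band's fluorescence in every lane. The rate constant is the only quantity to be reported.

Background-subtracted product intensity will be fitted by nonlinear least squares to P(t) = C + A × (1 − exp(−kt)), with the offset C, amplitude A and rate constant k all free. Gels will be scanned unstained within the detector's linear range.

A brightness correction would be required if we were combining intact and product bands to obtain a fraction cleaved. Intact FAM–BHQ1 RNA can give over half the signal of its product in a denaturing gel, and such fractions depend on measuring that ratio under the same conditions.

Here we need only k, and we follow a single species across equally loaded lanes. The product's brightness per molecule is the same at every time point, so it affects A and leaves k unchanged. We will not convert the data to product over total lane signal, since unequal band brightness would distort the shape of that curve.

Residuals will be inspected for departures from a single exponential. We will fit the product intensities without a brightness factor and report k with its confidence interval at each temperature.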